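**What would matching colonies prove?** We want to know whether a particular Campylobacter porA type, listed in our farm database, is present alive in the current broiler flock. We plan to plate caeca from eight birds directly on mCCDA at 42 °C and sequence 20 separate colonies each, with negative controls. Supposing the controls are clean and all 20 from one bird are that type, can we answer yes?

**Best answer**

Typing selected colonies leaves most of a plate unexamined, and when ease of recovery varies among the things present, the recovered set misstates their proportions. This may well happen in your birds. Caecal Campylobacter picks can all belong to a minority type while abundant ones grow unpicked beside them. That is why questions of composition need deep amplicon sequencing of the sample and a whole-plate sweep.

But you are asking about presence, and supposing a positive result. Uneven recovery can hide a type or inflate its share, but it cannot produce colonies of a type that was never there. Your answer is the same whether its true share is 2% or 100%.

So yes, pick and sequence as planned. With that result, report that the porA type was cultured from the flock.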